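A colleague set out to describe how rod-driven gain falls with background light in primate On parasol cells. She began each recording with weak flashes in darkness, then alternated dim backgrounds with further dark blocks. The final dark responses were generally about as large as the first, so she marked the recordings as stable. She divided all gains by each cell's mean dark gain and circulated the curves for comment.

The matching dark responses do not establish stability. Weak signals are suppressed by a nonlinearity in the dark-adapted circuit, leaving gain a little under its maximum. After backgrounds, including those that bleach almost nothing, the suppression seems to ease. That increase can offset rundown and produce a reassuringly flat record. Including later blocks in the denominator can also pull the whole curve down.

She should renormalize to the first dark block alone, give its flash strength, and flag cells from previously illuminated tissue. Ratios just above one at the dimmest levels are expected. Unless she happened to repeat a dim background, she should describe drift as unverified.

In future, she should complete dark measurements at several flash strengths before any background. She should then move straight to about 0.05 isomerizations per rod per second and revisit it after each test level with the same flash. Sustained gain changes there, beyond trial variability, identify stretches to exclude. This level is a working choice, so she should confirm that halving the flash halves the response.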